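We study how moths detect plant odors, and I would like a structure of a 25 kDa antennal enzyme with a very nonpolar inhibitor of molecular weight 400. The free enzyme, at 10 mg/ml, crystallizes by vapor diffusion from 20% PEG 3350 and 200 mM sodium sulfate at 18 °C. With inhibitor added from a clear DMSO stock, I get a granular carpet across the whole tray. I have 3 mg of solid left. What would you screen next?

I would vary the inhibitor's solvent before screening more reservoirs. Your drop is mostly water, PEG and salt, and the diluted DMSO may be unable to keep such a nonpolar molecule dissolved. The carpet could well be inhibitor, which can prevent crystals from growing. Using less might clear it, but could leave the sites partly empty.

1. Make 1 ml of a replacement vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Cremophor is a surfactant and probably carries the compound in micelles after dilution.

2. Dissolve your solid at 10 mM. The volume in microliters per milligram is 100,000 divided by the molecular weight, so 1 mg takes 250 µl.

3. Pipette 1 µl of enzyme and 1 µl of reservoir solution together, followed by 0.2 µl of the new stock. This gives roughly 0.9 mM inhibitor and 0.18 mM enzyme. The fivefold excess is nominal, because micelles may retain some inhibitor.

4. Seal over your established PEG 3350 condition and leave the tray at 18 °C.

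5. On the same tray, repeat the setup with 10 mM inhibitor in DMSO. For each solvent, include one drop with buffer replacing the enzyme and another with plain solvent replacing the stock. A deposit in the first implicates inhibitor solubility. A deposit in the second suggests that the enzyme is unhappy with the solvent or reservoir.

6. Collect data from any crystals and inspect an omit map, since you may have grown the free enzyme again.

Experience with this vehicle is very limited, and it is not established that every ingredient is needed or that the proportions are ideal. Let your paired drops decide whether it suits the moth enzyme.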